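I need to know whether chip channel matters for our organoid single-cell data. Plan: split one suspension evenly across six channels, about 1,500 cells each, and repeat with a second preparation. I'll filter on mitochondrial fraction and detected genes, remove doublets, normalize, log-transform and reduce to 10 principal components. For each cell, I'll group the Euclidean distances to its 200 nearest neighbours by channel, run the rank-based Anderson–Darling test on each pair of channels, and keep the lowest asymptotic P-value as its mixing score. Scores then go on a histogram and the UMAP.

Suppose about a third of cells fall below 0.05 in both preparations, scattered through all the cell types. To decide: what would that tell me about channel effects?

I picture one cell in the suspension. It has been dissociated, washed and left waiting, and it may be starting a stress response. But its companions share that history, and pipetting sends it into a channel at random. If loading takes a minute or two with the cells kept cold, it has little time to diverge before lysis. A real channel effect would need something like a long delay, a clog or uneven reverse transcription, which is possible but not my default expectation.

Then I follow that cell into the analysis. Its 200 neighbours include about 33 from each channel. Could the asymptotic Anderson–Darling approximation generate excess low P-values? If channel is unrelated to expression, the labels are exchangeable across those distances, so a rank test is valid. With about 33 per group and few ties, the approximation should be good near 0.05. It might shift the rate by a percentage point or so, nowhere near enough to reach a third.

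However, my cell gets tested 15 times, once per channel pair, and keeps its lowest result. With independent tests, its chance of falling below 0.05 would be 1 − 0.95^15, or 54%. The pairs share channels, which lowers that to roughly 35 to 40%. A perfectly mixed cell therefore has about a one-in-three chance of being flagged, whatever its type, and a second preparation would reproduce that rate.

So I would read your result as about what no channel effect looks like, although it does not exclude a small one. I would shuffle channel labels within each preparation, keeping the neighbours fixed, and recompute the scores a few hundred times. I expect the observed fraction to sit within that distribution. For a better-calibrated score, I would use one six-sample Anderson–Darling test per cell, which should flag about 5%. I would not apply batch correction on this evidence.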